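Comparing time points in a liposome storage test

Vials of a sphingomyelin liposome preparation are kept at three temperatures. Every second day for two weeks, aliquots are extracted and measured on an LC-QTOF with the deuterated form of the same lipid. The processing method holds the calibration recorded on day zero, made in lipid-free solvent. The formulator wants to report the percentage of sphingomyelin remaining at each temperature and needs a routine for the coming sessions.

Record a new calibration series in every session, with at least one per plate. The stored line assumes that the labelled lipid cancels all instrumental change, but the ratio between the two forms can itself move from day to day. A 15% drop in slope would look like 15% degradation, while a rise could conceal real loss.

Regress area ratio on concentration for each series, using 1/concentration weights. Exploratory work needs r² above 0.99 and six or more standards recovered within 25%, while formal stability testing needs tighter criteria. Take the valid line nearest each injection, subtract its intercept from the ratio, and divide by its slope. Only then calculate the percentage remaining.

Intersperse about six injections of a reference pool, stored as frozen aliquots, through each plate, and randomise the temperatures. Chart slopes and pool concentrations by date, because the size and direction of drift cannot be assumed. The pool should read level across sessions. For earlier points lacking nearby standards or controls, remeasure frozen retains in interleaved replicates alongside a new curve.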